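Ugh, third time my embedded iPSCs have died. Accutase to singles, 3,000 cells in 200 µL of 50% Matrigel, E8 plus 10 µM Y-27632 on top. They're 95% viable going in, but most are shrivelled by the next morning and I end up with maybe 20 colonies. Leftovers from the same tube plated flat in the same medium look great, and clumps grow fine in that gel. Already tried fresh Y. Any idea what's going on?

My best bet is that E8 is too lean for sparse single cells in gel. It has no albumin, and Y-27632 alone often won't keep them alive there, even though it's enough for cells that can quickly spread and find neighbours on a plate. Seed in E8 with 1% cell culture grade BSA or human serum albumin (100 mg per 10 mL, filter-sterilised) plus your 10 µM Y, both in the suspension you mix with Matrigel and on top. Keep the albumin for the first 24 hours, or through day 5 if survival stays poor. It may not help in every lab or line, so check it as below. Alternatively, replace both with 10% CloneR or CloneR2, or try mTeSR1 or mTeSR Plus, which contain albumin, with Y for the first three or four days.

The other strong suspect is that the Y-27632 arrives too late. If it's only on top, the cells sit without it while the gel sets, and it then has to diffuse through a thick 200 µL layer. Pretreat for an hour before Accutase, and keep 10 µM in the washes, the gel mix and the overlay for 48 to 72 hours. Switching to 20 to 30 µL domes will speed up both setting and diffusion.

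Handling could also contribute, since your flat control probably skips the cold step. Have everything ready before dissociating, keep the cells on ice for only a few minutes, and add warm medium as soon as the gel has set.

To separate these, split one suspension into small domes at your current 15 cells/µL, comparing E8, E8 plus albumin and mTeSR, each with and without Y in the gel. Add an E8 dome at ten times the density, and plate some of the chilled leftovers flat and sparse. Rescue by albumin, mTeSR or crowding points to the medium, rescue by Y in the gel points to timing, and death of the chilled cells alongside healthy unchilled ones points to handling. You should see the difference next morning. Even when it works, expect perhaps 10 to 30% to form colonies.

If it's still poor, replace Y with the CEPT cocktail (chroman 1, emricasan, polyamines and trans-ISRIB). And if you don't need clonal origin, aggregate the cells overnight in microwells with Y and embed those, since you already know clumps grow.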